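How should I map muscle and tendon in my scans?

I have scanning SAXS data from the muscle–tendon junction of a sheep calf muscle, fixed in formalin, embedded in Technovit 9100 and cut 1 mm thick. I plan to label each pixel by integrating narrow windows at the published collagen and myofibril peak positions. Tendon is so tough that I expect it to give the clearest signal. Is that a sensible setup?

Move your muscle windows to about 1.4 times native q, and check summed meridional profiles before using collagen peaks as labels. Technovit 9100 can erase those peaks despite collagen's toughness, while the myofibril (1,0) and (1,1) peaks survive with smaller spacings. Your windows could therefore miss both tissues.

Fit two broad Gaussians plus background on the equator, starting near 0.25 and 0.43 nm⁻¹. Fit collagen only if peaks appear at q = 2πn/D, with D around 64–67 nm. Missing peaks do not mean missing tendon. Evidence is limited, so compare with unprocessed tissue.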